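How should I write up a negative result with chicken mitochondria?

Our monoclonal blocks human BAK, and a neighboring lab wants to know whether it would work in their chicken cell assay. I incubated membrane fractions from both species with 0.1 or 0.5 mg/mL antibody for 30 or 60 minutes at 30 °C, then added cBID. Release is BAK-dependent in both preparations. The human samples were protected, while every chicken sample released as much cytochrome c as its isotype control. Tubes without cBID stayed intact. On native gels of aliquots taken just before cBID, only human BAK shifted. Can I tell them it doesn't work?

Best answer: Yes, provided you give them the conditions.

The time to distrust this kind of negative is when antibody and membranes have met only on ice. An ortholog that binds slowly can still be mostly free when the activator arrives. Activation then outruns binding, and released cytochrome c cannot be put back. A working human control does not exclude that, so the remedy is to pre-incubate at assay temperature first.

Your samples already spent up to an hour at 30 °C before receiving cBID, so cold binding cannot explain your result. More time and more antibody also made no difference. Go ahead with an ordinary write-up:

1. Quantify each sample as supernatant cytochrome c divided by the total in supernatant plus pellet, allowing for any difference in loading.
2. Plot antibody and isotype values side by side for each species, dose and incubation time. Show independent preparations as separate points so readers can judge the scatter.
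3. Include the tubes without cBID. They show that the incubation itself did not make the mitochondria leak.
4. Present the human samples as evidence that this batch of antibody was active.
5. Put the native gel next to the release data. The two readouts agree, since human BAK was bound and inhibited while chicken BAK showed neither effect.
6. State the conclusion with its limits: "No binding or inhibition of chicken BAK was detected after pre-incubation with up to 0.5 mg/mL antibody for up to 60 minutes at 30 °C."

Your data do not distinguish a missing epitope from an affinity too weak to be useful, so leave the reason open. That makes no practical difference to your neighbors, who will need another reagent either way.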